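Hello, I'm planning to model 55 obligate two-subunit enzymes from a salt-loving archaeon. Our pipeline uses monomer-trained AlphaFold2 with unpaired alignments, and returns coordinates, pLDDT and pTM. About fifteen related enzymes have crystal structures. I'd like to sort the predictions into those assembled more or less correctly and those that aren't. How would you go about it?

The numbers nearest to hand are all the predictor's assessments of its own output, and you want to accept imperfect answers. Internal assessments can be poor at drawing the line between imperfect and wrong. It can pay to ask what failures look like, and measure that directly.

For transient heterodimers, failures are often well-folded chains with hardly any contact. That is probably why interface energy can outdo confidence, with interface pLDDT scarcely ahead of pTM and competitive only for high-accuracy poses. Confidence alone might likewise cost you reasonably assembled enzymes. However, labs have had mixed results, and the advantage is untested for obligate pairs.

Start with your fifteen relatives. Predict them without their own structures as templates, and grade the models against the crystals. Run Rosetta FastRelax with backbone and side-chain coordinate constraints and no ramping, followed by InterfaceAnalyzer with REF15. Compare cross-interface energy with interface pLDDT, bootstrapping by complex. Don't borrow the transient-complex cutoff of about −16, since energy depends on interface size. Use whichever score separates better, at the threshold that maximises sensitivity plus specificity.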